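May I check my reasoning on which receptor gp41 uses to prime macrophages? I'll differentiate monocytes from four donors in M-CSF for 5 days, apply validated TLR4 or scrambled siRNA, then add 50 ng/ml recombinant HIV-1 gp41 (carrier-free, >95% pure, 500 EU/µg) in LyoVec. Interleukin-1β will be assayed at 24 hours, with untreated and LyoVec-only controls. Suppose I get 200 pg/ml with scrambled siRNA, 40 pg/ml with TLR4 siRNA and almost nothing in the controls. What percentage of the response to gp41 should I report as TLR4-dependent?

The arithmetic gives (200 − 40)/200, or 80%, but first I want to know what is stimulating TLR4, and that endotoxin figure looks high. At 50 ng/ml you are adding 0.05 µg of protein per ml, which at 500 EU/µg brings 25 EU/ml. Taking roughly 10 EU per nanogram, that is about 2.5 ng/ml of lipopolysaccharide. Human macrophages respond to tens of picograms per ml, so this is ample to prime them through TLR4. LyoVec could also carry some into the cytosol, where it can activate caspase-4 and caspase-5 and promote interleukin-1β release.

Would your controls reveal that? The untreated and LyoVec-only wells never receive the protein preparation, so they would stay blank either way. The 95% purity describes protein content and says nothing about endotoxin. TLR4 knockdown would reduce the response whether the ligand was gp41 or the contaminant, so endotoxin alone could produce your whole pattern.

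I would repeat this with gp41 below roughly 0.1 EU/µg, alongside an irrelevant protein in LyoVec and a matched dose of lipopolysaccharide in LyoVec. Protease-digested gp41 would help too, since activity that survives digestion points to contamination.

You should not report any percentage for gp41 from this experiment. You could say only that TLR4 knockdown reduced the response to an endotoxin-containing preparation by 80%.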